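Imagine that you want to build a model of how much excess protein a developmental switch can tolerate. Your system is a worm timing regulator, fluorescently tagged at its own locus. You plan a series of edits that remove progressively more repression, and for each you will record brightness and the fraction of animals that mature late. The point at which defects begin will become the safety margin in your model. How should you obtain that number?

The obvious approach is to plot defects against brightness in the same animals, but that gives you the tolerance of the tagged strain, which can exceed that of an ordinary worm.

Take LIN-28 in C. elegans. Deleting its two microRNA sites retards development. Put GFP on its C-terminus, and that deletion gives four to five times the late larval fluorescence with no apparent defect. The tag probably weakens the protein. You would credit the switch with withstanding an edit that actually disrupts it. And checking the ends of your curve would reassure you falsely, because both parents look normal, and at nearly twentyfold overexpression both backgrounds are equally affected.

So make every edit with and without the tag. For the horizontal axis, use fluorescence relative to the tagged parent, matched for cell type and stage, and label it as fusion expression. Confirm comparable mRNA changes by RT-qPCR, and compare a direct target in the parents. For the vertical axis, score untagged animals blind beside their parent. Set your margin by the weakest edit that delays those animals.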